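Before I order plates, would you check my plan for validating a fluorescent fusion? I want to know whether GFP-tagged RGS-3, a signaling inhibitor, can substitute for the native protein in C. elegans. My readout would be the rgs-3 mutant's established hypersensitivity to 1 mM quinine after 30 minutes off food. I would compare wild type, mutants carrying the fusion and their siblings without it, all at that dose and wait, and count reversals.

Your design is sound. A single wait becomes misleading when you use it to describe a gene's overall effect. C. elegans lacking RGS-2 or RGS-3 avoid 10 mM quinine poorly after 10 minutes off food, yet by 30 minutes they avoid it normally and overreact to 1 mM. Worms lacking both take about 45 to 60 minutes to get there. Characterizing those strains takes both doses at 10, 30, 45 and 60 minutes.

You, however, are asking whether a construct corrects an established phenotype, under the very conditions where it appears.

Move well-fed young adults to food-free plates, staggering the groups so that each is tested at 30 minutes. Put a drop of 1 mM quinine ahead of each forward-moving worm and score reversal within four seconds of contact. Use at least 40 fresh animals per condition across three days, and include a buffer control.

If carriers return to the wild-type response while their siblings stay hypersensitive, the fusion rescues this phenotype. Order plates for the 30-minute experiment.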